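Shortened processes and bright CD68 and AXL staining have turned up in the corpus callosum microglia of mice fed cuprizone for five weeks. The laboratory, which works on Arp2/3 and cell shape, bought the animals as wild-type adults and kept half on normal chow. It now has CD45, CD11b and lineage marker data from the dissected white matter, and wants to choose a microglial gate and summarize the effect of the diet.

A gate should follow from what determines each cell's fluorescence, which is roughly the amount of antigen on its surface. Resting microglia carry plenty of CD11b and little CD45, giving a single cloud.

Where that cloud goes depends on why the cells changed. After developmental Arp2/3 loss, identity markers can fall unevenly even as activation markers rise. The cells can then stay CD45-low and separate into CD11b-high and CD11b-low groups, making CD11b an unreliable identifier.

These animals, however, grew up wild-type. Their microglia developed normally and met a demyelinating injury in adulthood, when CD11b is generally retained and CD45 often rises. A standard CD11b gate should therefore capture them.

Select live, single CD45-positive events and remove those bearing CD3, CD19, Ly6C or Ly6G. Locate CD11b background with a fluorescence-minus-one control, then gate CD11b-positive cells with low to intermediate CD45. Tally CD45-high cells separately, since they may include other macrophages. Calculate each animal's microglial frequency and median CD45 and CD11b, and compare the diets. An upward shift can be read as ordinary reactivity.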